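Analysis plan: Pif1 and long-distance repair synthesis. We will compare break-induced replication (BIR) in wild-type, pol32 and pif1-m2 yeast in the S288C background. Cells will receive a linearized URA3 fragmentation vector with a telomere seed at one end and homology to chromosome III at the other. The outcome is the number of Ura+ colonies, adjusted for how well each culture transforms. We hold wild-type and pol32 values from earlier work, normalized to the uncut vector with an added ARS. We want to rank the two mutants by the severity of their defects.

Colonies from linear DNA arise through uptake followed by repair, whereas colonies from a circle require uptake, establishment and maintenance. Our existing circle retains the telomere seed, and such a plasmid can yield no pif1-m2 transformants despite needing no repair. A zero count would leave efficiency undefined, and a reduced count would make the mutant look too proficient.

We will therefore normalize all three strains to a CEN/ARS URA3 plasmid without telomeric sequence. Portions of each competent preparation will receive 100 ng of this plasmid or 100 ng of linear vector, with dilutions set by a pilot. After inspecting raw control counts by genotype, we will calculate:

BIR efficiency = (linear colonies / fraction plated) / (seed-free colonies / fraction plated).

Wild type and pol32 will be measured again alongside pif1-m2 in at least three independent experiments. Earlier values will be excluded, because a control that transforms better lowers every ratio.

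The incompatibility is documented for only one vector, and its mechanism is untested, so our pilot will include both circles.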